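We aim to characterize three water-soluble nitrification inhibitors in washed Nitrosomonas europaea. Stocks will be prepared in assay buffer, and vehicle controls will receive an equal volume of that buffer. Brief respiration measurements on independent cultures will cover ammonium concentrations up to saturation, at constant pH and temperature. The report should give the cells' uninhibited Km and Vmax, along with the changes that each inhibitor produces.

The natural first choice is to read the uninhibited parameters from the vehicle controls, and here that choice is correct.

It goes wrong when the vehicle is DMSO. At 0.1%, that solvent takes roughly a third off both apparent Km and Vmax in washed cells of this organism, while leaving a convincing curve. Findings differ between labs, so anyone using it should compare complete curves with and without it in their own assay. Our stocks are made in buffer, however, and no organic solvent reaches the cells. The vehicle control is already a solvent-free measurement, and a further control would simply duplicate it.

For each culture, we will fit rate = Vmax × S/(Km + S), where S is ammonium concentration, to the control and to each treatment. We will express inhibitor effects relative to the same culture's control, treating Km and Vmax separately and giving a confidence interval for each change. The vehicle control estimates will be reported, without adjustment, as the uninhibited kinetics under our assay conditions.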